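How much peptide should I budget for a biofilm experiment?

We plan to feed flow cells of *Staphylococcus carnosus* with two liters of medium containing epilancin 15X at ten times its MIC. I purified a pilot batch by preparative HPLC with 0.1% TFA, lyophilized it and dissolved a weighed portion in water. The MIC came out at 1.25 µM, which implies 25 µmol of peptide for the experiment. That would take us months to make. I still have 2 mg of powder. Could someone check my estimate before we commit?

**Best answer:** Most people would first correct the weighing for counterions, which add about 30% to the peptide's own mass, and then redo the multiplication. That shifts the answer by less than one dilution step and leaves the larger problem in place.

Your powder is a trifluoroacetate salt, because lyophilization removes only the free acid. Micromolar trifluoroacetate may do nothing to the cells directly, but leaving it on epilancin 15X can raise the MIC markedly. Your whole budget scales with that number, so convert the peptide to its chloride salt and measure again.

1. Set aside a little of the present powder.
2. Dissolve the rest in 2 mM HCl. One equivalent, in mL, is µmol of peptide × number of basic groups ÷ 2. For a 3 kDa peptide with eight basic groups, 3 mL per mg supplies about two equivalents, so use about 6 mL. Much stronger acid can damage the dehydroamino acids.
3. Freeze it in liquid nitrogen and lyophilize overnight to dryness.
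4. **Complete at least three rounds, with fresh HCl each time.** Water alone will not work. Allow four to five days.
5. Dissolve the solid in sterile water, confirm the intact mass and measure the concentration, since the salt has changed and you will have lost some material. Proving that trifluoroacetate is gone takes fluorine NMR or ion chromatography.
6. Test twofold dilutions from 20 to 0.01 µM in brain-heart infusion broth, with 10⁵ CFU/mL, for 18 hours at 37 °C. Expect an MIC near 0.16 µM.

Neither the size of the effect nor its mechanism is well established, so include the reserved powder at matching molar concentrations, with replicates.

Finally, calculate the µmol needed as the new MIC in µM × 10 × 2 liters. Add a margin for losses, and put every production batch through the same exchange.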